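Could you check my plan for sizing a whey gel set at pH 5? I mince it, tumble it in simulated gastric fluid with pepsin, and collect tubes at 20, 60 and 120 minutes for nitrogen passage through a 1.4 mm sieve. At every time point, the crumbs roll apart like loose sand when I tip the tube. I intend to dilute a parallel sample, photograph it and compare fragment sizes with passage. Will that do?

Yes, go ahead with dilution. Dispersed photographs mislead when a sticky mince, such as whey gel set at pH 3, forms clumps that survive tumbling. The sieve then holds back whole clumps while the camera records their small components, and the digest must be photographed undisturbed first. Your crumbs already roll apart in their own fluid at every time point, so the individual fragment is what meets the mesh.

Dilute each imaging sample by the same amount, spread it in a single layer and photograph it promptly beside a scale. Separate any fragments that happen to touch. Calculate equivalent diameter as d = 2√(area/π), then report the area-weighted median and the share of total area in fragments above 1.4 mm.

Sieve the parallel tube with a minimal, consistent rinse. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, because evaporation can inflate the result. Record pH too, since this gel can pull it upward and slow pepsin. Passage should rise as the oversized share falls.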